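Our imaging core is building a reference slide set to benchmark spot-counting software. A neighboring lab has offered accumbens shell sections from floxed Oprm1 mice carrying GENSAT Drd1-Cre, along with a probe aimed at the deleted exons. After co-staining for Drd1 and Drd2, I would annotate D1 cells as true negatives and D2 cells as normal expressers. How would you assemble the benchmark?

Take your normal expressers from Cre-negative animals and your negatives from germline nulls, stained together. Both proposed labels could be wrong. That driver can deplete a floxed transcript in most shell D2 cells, and a probe overlapping retained exons can mark roughly one null cell in five at a lenient threshold. Neither is established for every allele, so test the donated tissue. Set cutoffs on the two reference genotypes, then compute (conditional − null) / (control − null) from each population's positive fractions. Accept your annotations only if D1 approaches zero and D2 approaches one.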